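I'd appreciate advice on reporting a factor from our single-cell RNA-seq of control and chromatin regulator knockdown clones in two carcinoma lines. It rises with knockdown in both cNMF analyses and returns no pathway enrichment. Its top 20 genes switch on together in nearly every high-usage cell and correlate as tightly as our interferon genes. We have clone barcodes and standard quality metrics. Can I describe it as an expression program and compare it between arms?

Yes, you can. An unannotated factor needs special handling when its genes are weakly coexpressed, because NMF may then have pooled cells that each express a different subset. That would call for testing cell-cell similarity and clone dispersion against shuffled-data factors, then seeking independent support. Your genes turn on together and match a coherent benchmark, so these cells do share a pattern. The empty enrichment result may simply reflect gaps in the databases. Proceed with ordinary program annotation.

1. Within each line, make sure control and knockdown cells were factorized together. Scale usages to total one in each cell, and confirm that the factor persists at neighboring ranks.

2. Run the routine quality checks. Plot usage against total counts, detected genes, mitochondrial fraction, doublet score and batch, since technical effects can also be coherent.

3. Read through the top 50 genes. Look for a common transcription factor, gene family or chromosomal location. If many are neighbors, check for a copy number change.

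4. Calculate median usage for each clone, setting aside clones with too few cells for a stable estimate. Compare arms within each line using a Wilcoxon rank-sum test, and report the effect size. Use clones as the replicates, because treating related cells as independent greatly exaggerates significance. Correct for multiple testing if you compare several factors.

5. Assess replication by top-gene overlap and by correlating gene loadings between the lines. Those measures suit a coordinated program, which is defined by its genes.

6. Confirm that two or three leading markers occur in the same cells by RNA FISH or antibody staining, ideally with an independent knockdown reagent.

If these checks hold, name the program after its leading genes and report it as a knockdown-associated expression program of unknown function. Any claim about what it does for the cells will need a functional experiment.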